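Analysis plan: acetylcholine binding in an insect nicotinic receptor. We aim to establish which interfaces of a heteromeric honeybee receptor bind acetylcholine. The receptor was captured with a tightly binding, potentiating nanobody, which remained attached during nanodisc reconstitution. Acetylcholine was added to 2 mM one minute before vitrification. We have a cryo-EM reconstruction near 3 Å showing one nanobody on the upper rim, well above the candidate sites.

Data like these arise when a potentiator doubles as a purification handle and therefore reaches the receptor before agonist. It may close a contacted subunit's empty pocket remotely, keeping out even saturating acetylcholine. Simply counting ligand densities could then misclassify a real site as nonbinding.

1. We will list all nanobody contacts, however small, and identify the pocket capped by each contacted subunit's loop C. We predict that those pockets may be closed but empty while other functional sites fill.
2. We will purify receptor without nanobody and prepare matched samples in both orders of addition, recording incubation times. The acetylcholine-first sample will supply our site count.
3. Each map will be refined without symmetry and contoured on an uncontacted, occupied site. We will score ligand density, side-chain clarity and lid closure separately.
4. A closed pocket vacant only with nanobody first will support kinetic exclusion. Vacancy in both orders will require another explanation.

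Support for this effect comes from a single GABAA nanobody, so its extension to insects is a hypothesis that these samples will test.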